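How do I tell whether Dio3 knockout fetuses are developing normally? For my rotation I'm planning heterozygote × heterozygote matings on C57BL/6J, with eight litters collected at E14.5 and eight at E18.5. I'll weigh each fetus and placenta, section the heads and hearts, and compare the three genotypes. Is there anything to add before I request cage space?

The standard approach is to call the wild-type littermates normal and look for departures from them, but in this cross those littermates are affected too. At E14.5, fetal and placental weights look alike across genotypes, while all three have lighter bodies and heavier placentas than fetuses of wild-type parents. Palate and heart defects are commonest and worst in nulls, but turn up in some heterozygous and wild-type siblings as well. Your design would miss the weight phenotype at that age entirely.

1. **Add wild-type × wild-type matings for both ages.** This matters most. Run them alongside the intercrosses with breeders of the same colony, age and parity, ideally your heterozygotes' wild-type siblings. Unmatched mice could give you a spurious difference.

2. **Keep four groups.** These are nulls, heterozygotes, wild-type littermates and wild types from wild-type parents. Never combine the last two.

3. **Compare in both directions.** Within litters, you learn what a fetus's own genotype does. Between crosses, you see what the whole litter shares. Use tightly timed matings and litter means for that second comparison.

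4. **Treat each age separately.** By E18.5 the intercross fetuses are the heavier ones, although nulls only slightly, and the placental gap has mostly closed. Combining ages could cancel real effects.

5. **Score palates and hearts in everyone.** Plot defects against weight, which separates affected from normal fetuses better than genotype does at E14.5. Score again at E18.5 rather than assuming that small fetuses catch up and their defects resolve.

6. **Report both baselines if the wild-type groups differ.** Altered thyroid hormone exposure from the mother or neighboring fetuses is a possible reason, but so is breeder background. You would need reciprocal heterozygote × wild-type crosses and hormone measurements before blaming the mother or the hormone.

Request enough cages to run both crosses at once.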